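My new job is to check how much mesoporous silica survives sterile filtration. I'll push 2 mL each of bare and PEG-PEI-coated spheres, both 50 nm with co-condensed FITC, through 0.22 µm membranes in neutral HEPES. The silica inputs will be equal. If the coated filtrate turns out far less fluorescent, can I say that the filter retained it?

That would assume the coating affects only where particles go, though it also sits next to the dye. An intervention that disturbs light production gets mistaken for an effect on the process. I remember that blue light used to switch on a signalling protein can itself dim a luciferase sensor, possibly through its excited substrate, and so imitate signalling.

In my case, polymer-induced dimming would imitate filter loss, and we might abandon a perfectly good membrane. And PEG-PEI does dim these particles, about 5- to 20-fold on limited evidence, however much a positive surface suggests the reverse. Local acidity may be why. Even complete passage could look like 95% loss.

I can't conclude anything until I've measured each formulation's brightness before filtration. For the recovery figures, I'll dilute each unfiltered suspension to make its own standards, dissolve standards and filtrates overnight in 1 M NaOH, and divide each blank-subtracted signal by the matching slope.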